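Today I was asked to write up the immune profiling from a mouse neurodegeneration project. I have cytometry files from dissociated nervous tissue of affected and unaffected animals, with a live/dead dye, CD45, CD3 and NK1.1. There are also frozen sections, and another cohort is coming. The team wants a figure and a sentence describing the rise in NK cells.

What else could be in that gate? In symptomatic SOD1-G93A cord, NK1.1 turns up on microglia and F4/80+ myeloid cells. My instinct would be to blame sticky antibody, but the microglia also raise Klrb1c, the NK1.1 gene. Clean staining therefore can't establish lineage. Keeping only CD45-high events would leave macrophages in, and even "innate lymphoid cells" would claim too much.

For now I can write: "CD45+CD3−NK1.1+ cells were more frequent in affected tissue; this panel cannot resolve NK cells from microglia, macrophages or other innate lymphoid cells bearing NK1.1."

For the next cohort, I'll use CD45, CX3CR1 and F4/80 to identify microglia and macrophages before looking at NK1.1, giving each population its own background threshold. An NK cell must be nonmyeloid, CD3-negative and positive for NK1.1, NKp46 and CD49b. A true influx should persist under that definition.

Support for myeloid NK1.1 is thin, and other groups do report NK entry, so I need to test our model. I'll start by staining the stored sections for NKp46 alongside spleen.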